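A yeast geneticist would naturally assume that if extra copies of a tagged gene rescue a defect, more of the normal protein would too. Yet rescue can depend on the protein having a foreign tail, for unknown reasons, and the untagged gene may do nothing.

My other reading concerns fission yeast's spindle motors, which help separate chromosomes. Fluorescently tagged motors can support normal growth and spore counts while giving faulty spindles in the first meiotic division, possibly because that division has less activity to spare.

In both, an addition changes what a protein does, and the routine controls never test the circumstance where it matters.

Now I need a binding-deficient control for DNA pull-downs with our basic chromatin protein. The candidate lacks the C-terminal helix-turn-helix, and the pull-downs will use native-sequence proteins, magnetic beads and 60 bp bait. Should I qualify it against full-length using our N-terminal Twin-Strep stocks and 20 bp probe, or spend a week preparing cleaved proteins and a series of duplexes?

The stocks would be standing in for untagged proteins, like the geneticist's construct. Good binding by tagged full-length protein is my version of normal growth, and the truncation is my meiosis, with little in reserve. There the tag could weaken binding, probably by obstructing a remaining DNA contact. I might approve a negative control that binds perfectly well untagged.

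I'll spend the week, because a shared tag can hurt only the truncation and make the missing domain seem essential. After cleavage I'll remove tag, protease and uncut protein. Probe length can separately reverse the ranking, which neither yeast case would have told me, so I'll titrate both proteins against about 1 nM duplexes of 20, 40 and 60 bp. I'll accept the control only if it is deficient untagged, above all at 60 bp.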